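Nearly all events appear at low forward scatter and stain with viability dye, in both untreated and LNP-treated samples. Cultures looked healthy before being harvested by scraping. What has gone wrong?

The scraping is the most likely culprit. It can tear adherent cells open, leaving shrunken cells and fragments that have low forward scatter and take up viability dye. Since the untreated sample looks the same, there is no reason to blame the LNPs.

Next time, rinse with calcium- and magnesium-free PBS and detach with TrypLE or trypsin for 3 to 5 minutes at 37 °C. Accutase for 5 to 10 minutes is usually better if you need surface markers. Add complete medium, pipette gently and spin at 300 g for 5 minutes. For stubborn cells such as macrophages, try cold PBS with 5 mM EDTA for 15 to 20 minutes, or grow them on temperature-responsive plates.

To confirm, scrape one untreated well, detach another enzymatically, and check both with trypan blue immediately and again just before acquisition. If only the scraped cells are blue, you have your answer. If both start healthy and die during staining, check that your PBS is 1×, avoid hard vortexing and shorten the wait.

If they exclude trypan blue but still look dead on the cytometer, check that the forward scatter gain puts intact cells on scale, then titrate the dye. A mixture of live and heat-killed cells (65 °C for 5 to 10 minutes) will show where the gate belongs, since fixable dyes stain live cells dimly too. Always add the dye before fixation.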